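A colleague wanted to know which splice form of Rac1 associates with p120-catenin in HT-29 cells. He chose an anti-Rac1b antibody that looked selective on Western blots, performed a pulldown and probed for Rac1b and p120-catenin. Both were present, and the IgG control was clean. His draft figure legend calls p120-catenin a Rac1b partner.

The legend is premature. Despite its clean blots, the antibody could capture folded Rac1 and its partners, which IgG would never expose. He should probe input, IgG and IP for ordinary Rac1 too, even if the input looks negative, and repeat the pulldown identically in cells lacking only Rac1b. If Rac1 and p120-catenin leave that precipitate but remain in the input, recovery requires Rac1b. If both stay above IgG, the antibody cross-reacts, and the legend should say that the responsible isoform remains unknown.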